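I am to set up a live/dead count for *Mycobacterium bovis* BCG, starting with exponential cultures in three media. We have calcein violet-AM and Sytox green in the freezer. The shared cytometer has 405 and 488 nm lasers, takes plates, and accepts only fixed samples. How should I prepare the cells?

Preservation has to come between the living state and my reading of it. My instinct is to find a workaround, but a signal held inside a specimen can persist after the specimen dies. Pharmacologists can briefly fix pigmented rat eyes and still recover most of certain drugs, for unclear reasons, though albino eyes lose more.

My equivalent of the drug is calcein trapped in cells. If I assume that it escapes, I could excuse 65% live as fixation loss and overlook a poor medium.

Exponential *M. tuberculosis* H37Rv, stained and then fixed, reads about 90–95% calcein-only and 0–5% Sytox-only. For BCG that is only a suspicion, so I'll try a healthy culture first. I'll stain for an hour at 37°C in darkness, with Sytox at 0.2 µM, pellet, and fix in 4% formaldehyde for 30 minutes. My Sytox boundary will enclose the stained live cluster. If the method transfers, healthy cells should approach those figures, and mixtures with 25, 50 and 75% heat-killed cells should return their proportions.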